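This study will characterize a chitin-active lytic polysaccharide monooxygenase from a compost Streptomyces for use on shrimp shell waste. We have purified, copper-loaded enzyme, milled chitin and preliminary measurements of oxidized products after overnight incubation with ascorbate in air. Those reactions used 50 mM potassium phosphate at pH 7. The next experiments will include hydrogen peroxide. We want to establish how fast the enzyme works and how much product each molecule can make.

The overnight data probably reflect slow peroxide generation and may understate capacity a hundredfold or more. They also cannot reveal whether phosphate slows copper reduction or shortens enzyme life once peroxide is supplied, as it does for some of these enzymes. We will therefore assess reduction, initial rate and lifetime separately.

1. We will compare phosphate, Bis-Tris and a MOPS reference at matched pH and temperature.

2. We will titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, reading initial slopes at 469 nm. Inhibition in this screen will not establish slower chitin cleavage.

3. Our main data will be complete progress curves on chitin in each buffer, starting with 100 µM ascorbate and 50–100 µM H₂O₂. We will use rapid quenching and dilute the enzyme until the initial slope is resolved. Initial rate and total turnover will be reported separately for each named buffer.

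4. Reactions that stall with peroxide remaining will receive fresh enzyme. Renewed consumption will indicate inactivation.

5. We will vary ascorbate from 25 to 800 µM and, separately, the chitin loading. One reduction supports roughly twenty cleavages, so slow reduction can stay hidden until reductant or accessible substrate is scarce. A buffer gap that widens as either falls will suggest limiting reduction. High-ascorbate yields will be treated cautiously, because copper released from damaged enzyme can generate extra peroxide.

6. If anaerobic stopped-flow fluorescence is available, we will obtain k_red as the slope of the observed rate constant against ascorbate concentration. Reduction is unlikely to limit when k_red × [ascorbate] greatly exceeds v/n, where v is turnover rate per enzyme and n is cleavages per reduction.

The evidence covers very few enzymes at one pH, and the dependence on substrate and reductant is inferred for phosphate. Our enzyme may be barely affected, so we will apply no assumed correction.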